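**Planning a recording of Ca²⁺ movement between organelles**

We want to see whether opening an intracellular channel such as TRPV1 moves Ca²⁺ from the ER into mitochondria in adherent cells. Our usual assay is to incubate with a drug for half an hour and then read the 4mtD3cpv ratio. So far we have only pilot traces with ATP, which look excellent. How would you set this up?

Sensitivity matters more than having a ratio here. Gradual ER leakage may nudge matrix Ca²⁺ too little for 4mtD3cpv, however good your ATP traces look, so express mito-R-GECO1.

Take a baseline, add agonist on the microscope, and follow fluorescence every 5 seconds for several minutes against vehicle. ER TRPV1 can need around 10 µM resiniferatoxin. Your half-hour endpoint could show a decline and hide the earlier gain.

This guidance comes from a single cell line and agonist, so test release with an ER probe and track matrix pH in yours.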